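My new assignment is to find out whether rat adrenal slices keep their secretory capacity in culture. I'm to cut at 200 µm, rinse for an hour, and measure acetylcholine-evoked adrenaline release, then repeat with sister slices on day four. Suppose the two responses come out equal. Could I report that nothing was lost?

Only one of my measurements comes straight after wounding the tissue. Recently disturbed cells are often in a passing state that is easily taken for their usual one. Merely sealing a pipette onto a cultured neuron leaves some of its neighbours overexcitable for minutes.

A blade is rougher than a pipette. If it depresses my first reading, equality could conceal a real decline, with early injury matching later decay.

That direction is known for human pancreatic slices. Cutting blunts their glucose-stimulated insulin release for a while, probably through stress, and hours of rinsing don't seem enough, so their baseline needs roughly 24 hours of well-oxygenated culture. I can only suspect this of adrenal tissue. I'll add adjacent slices rested for a day on gas-permeable dishes, and if they outperform fresh ones, judge day four against them.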